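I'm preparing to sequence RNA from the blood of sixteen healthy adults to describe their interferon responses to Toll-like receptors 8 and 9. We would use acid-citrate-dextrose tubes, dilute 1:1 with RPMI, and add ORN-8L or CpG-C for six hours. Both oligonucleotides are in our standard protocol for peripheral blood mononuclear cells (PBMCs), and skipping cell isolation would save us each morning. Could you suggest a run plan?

What catches my eye is the move from PBMCs to whole blood with oligonucleotide agonists. Under your blood conditions, both induce mainly IL-1/NF-κB inflammatory genes and lack the interferon signature they give in PBMCs. Experience differs from lab to lab, so test this before paying for libraries.

Split blood from three donors into whole-blood and PBMC cultures. Give each three doses of each oligonucleotide, medium alone, and the small molecule R848 as a positive control. At six hours, run quantitative PCR for IFIT1 and MX1, scoring IL1B separately for inflammation. Count a twofold rise over the donor's medium well, and rule out endotoxin before interpreting IL1B.

If R848 gives no interferon genes in blood, fix the assay first. If an oligonucleotide gives none in either preparation, check reagent, dose and delivery. If it induces them in blood, sequence at that dose.

R848 cannot replace CpG-C, because it does not test receptor 9. So if only PBMCs give interferon genes with the oligonucleotides, make PBMCs your first choice for the sixteen donors.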